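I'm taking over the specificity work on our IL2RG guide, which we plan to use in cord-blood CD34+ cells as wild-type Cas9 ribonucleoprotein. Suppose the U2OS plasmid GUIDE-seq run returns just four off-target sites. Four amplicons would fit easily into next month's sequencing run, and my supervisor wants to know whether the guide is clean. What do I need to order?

I should order primers for every site from a genome-wide homology search as well as those four. All four could read as background in CD34+ cells while a site that GUIDE-seq never flagged carries rare indels, and I would wrongly pass the guide.

I'll run COSMID with up to three mismatches in the 19 bases adjoining the PAM and keep the dozens it returns. Then I'll deep-sequence the lot in replicate cord-blood edits, looking for consistent increases over same-donor mocks. I'm booking sequencing space for the larger panel today.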